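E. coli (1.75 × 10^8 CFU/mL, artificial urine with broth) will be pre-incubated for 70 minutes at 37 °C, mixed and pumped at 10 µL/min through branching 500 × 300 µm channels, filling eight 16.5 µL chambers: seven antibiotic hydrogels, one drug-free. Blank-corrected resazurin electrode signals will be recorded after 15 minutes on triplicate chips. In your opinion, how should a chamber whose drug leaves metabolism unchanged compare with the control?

Metabolically active E. coli reduce resazurin, leaving less of it to be reduced at the electrode. An antibiotic that slows metabolism therefore preserves a larger resazurin peak. The signal in each chamber depends on how many cells it holds, how active they are and how long they have been in contact with the dye.

The comparison thus relies on the branching channels delivering equivalent samples, and it is reasonable to ask whether cells could settle or divide unevenly between branches. At 1.75 × 10⁸ CFU/mL, each chamber receives roughly three million cells, or more after growth during pre-incubation. Random sampling variation at that number is below 0.1%. The cells are only a micrometre or two long, so channels measuring 500 × 300 µm will neither filter nor appreciably sort them.

Settling is also slow. The inlet flow is about 1 mm/s, falling to roughly 0.14 mm/s if split eight ways, so cells cross a centimetre of channel in about a minute or less. Sinking at roughly 0.1 µm/s, they drop only a few micrometres in that time, against a depth of 300 µm. A freshly mixed suspension should reach every chamber at essentially the same density.

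Filling the combined 132 µL takes about 13 minutes, which is substantial beside a 15-minute incubation. However, the branches fill in parallel from one suspension, so the test and control chambers share that interval. Blank correction accounts for background current, and triplicate chips will indicate the ordinary scatter between measurements.

A chamber whose drug leaves metabolism unchanged should give essentially the same signal as the drug-free control, with a ratio close to 1. Both will show resazurin depletion, and that drug would be scored as producing no response in this assay.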